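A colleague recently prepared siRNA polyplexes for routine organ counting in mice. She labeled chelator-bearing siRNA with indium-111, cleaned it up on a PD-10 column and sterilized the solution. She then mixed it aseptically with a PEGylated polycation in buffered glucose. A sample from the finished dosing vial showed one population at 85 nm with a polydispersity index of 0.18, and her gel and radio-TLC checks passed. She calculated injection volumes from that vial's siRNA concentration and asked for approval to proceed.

A hurried review would wrongly send this batch back for filtration simply because polyplexes and a PD-10 column appear in the same protocol. The order of the steps settles the matter. Only soluble siRNA touched the resin, and the particles were made afterward.

The column becomes a concern when already assembled electrostatic complexes are desalted into PBS. They can then form micron-sized clusters capable of lodging in the lung. In that case, one passes the pool through 0.22 µm PVDF and works out the dose from the filtered material. Her complexes never underwent that treatment, and her size measurement describes the very suspension that will be injected. Another membrane pass would sacrifice material without correcting anything.

She should proceed as planned. Each volume is the siRNA dose per kilogram multiplied by the animal's mass and divided by the concentration in the dosing vial. She should stay within the approved injection volume, use the batch within its established holding time, and count each syringe before and after injection so that organ counts can be related to the activity delivered.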